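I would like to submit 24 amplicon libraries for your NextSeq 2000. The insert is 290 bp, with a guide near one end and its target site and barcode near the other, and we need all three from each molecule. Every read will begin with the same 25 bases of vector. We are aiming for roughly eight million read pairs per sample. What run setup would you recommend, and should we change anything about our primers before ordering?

We'd recommend a P2 300-cycle kit, run as 2 x 150 with dual indexes, provided each feature lies within 150 bases of its end, counting vector and any stagger. You need 192 million pairs, and P2 gives about 400 million, leaving room for PhiX and uneven pooling. The reads needn't overlap, because pairing links all three features. If anything falls in the middle, or you want merged reads, use a 600-cycle kit at 2 x 200 or longer.

The main primer change is to add staggers, since 25 identical opening bases can compromise base calling. Order eight versions of each inner primer with zero to seven extra bases between the sequencing primer site and the vector-binding sequence, chosen to balance the bases, and mix them equally. We'd then add 10 to 15% PhiX. Without staggers, allow 30 to 40%, which should still meet your depth.

Use unique dual indexes, colour balanced for the NextSeq 2000 chemistry. Keep PCR cycles low and extension times generous, because template switching can pair a guide with the wrong target.

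Please send bead-cleaned libraries free of primer dimer, ideally 20 microlitres at 10 nM or more, with size traces and index sequences. Before ordering, check your feature positions with the longest stagger, which leaves 118 bases after the vector.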